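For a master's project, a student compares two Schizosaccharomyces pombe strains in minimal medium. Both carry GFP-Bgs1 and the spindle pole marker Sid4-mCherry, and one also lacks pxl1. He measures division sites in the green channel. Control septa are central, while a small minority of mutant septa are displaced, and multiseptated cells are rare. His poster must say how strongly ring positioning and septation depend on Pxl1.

**1. Do these observations show that the dependence is weak?**

No. GFP-Bgs1 partly corrects ring sliding and septation defects in pxl1Δ. It cannot make the control's central septa any more central, so the strains look more alike than they otherwise would. With native Bgs1, he should expect about a third of mutant septa to be clearly displaced and close to half of the cells to be septated. A much milder phenotype suggests suppression. Rings slide until Bgs1 has made visible primary septum, so a more stable or active enzyme might explain the rescue, but this is unproven.

**2. How should he measure the dependence?**

He needs both genotypes with untagged Bgs1 alongside his present pair, all carrying Sid4-mCherry. After Calcofluor White staining, he measures length L and septum-to-nearest-tip distance d, and converts them to percent offset as 100 × (L/2 − d)/L. He reports the distribution, the proportion over 10%, and separate counts of singly septated and multiseptated cells.

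His headline result is the difference within the untagged pair. Tag bias equals (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval from replicate cultures. Negative bias signals suppression, and positive bias signals aggravation.

To show that displacement comes from sliding, he follows a ring marker at about three-minute intervals from spindle appearance in cells with untagged Bgs1. He checks every marker, including Sid4-mCherry, against a deletion carrying no tags.

**3. What can the poster say if the new strains are not ready?**

It can say, "Pxl1 contributes to ring positioning and septation. These measurements used a GFP-Bgs1 background and probably underestimate its contribution." He should not apply a borrowed correction factor, because the evidence involves a single construct. The reported partial rescue of an rng2 mutant lacking its IQ motifs is a reason to test other ring mutants too.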